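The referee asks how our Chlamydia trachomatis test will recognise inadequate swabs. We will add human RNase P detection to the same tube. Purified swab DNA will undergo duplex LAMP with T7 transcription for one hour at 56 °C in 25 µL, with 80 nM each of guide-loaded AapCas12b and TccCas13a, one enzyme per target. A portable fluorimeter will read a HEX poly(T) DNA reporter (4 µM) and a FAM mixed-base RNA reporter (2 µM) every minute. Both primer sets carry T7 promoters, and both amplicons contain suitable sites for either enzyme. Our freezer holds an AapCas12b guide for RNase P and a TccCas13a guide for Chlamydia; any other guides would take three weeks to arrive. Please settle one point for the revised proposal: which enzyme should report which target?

The freezer guides would put Chlamydia on TccCas13a and RNase P on AapCas12b, saving three weeks. Temperature does not argue against this, since both enzymes work at 56 °C. Nor does substrate availability, since both amplicons carry T7 promoters and suitable sites. Abundant human DNA could compete with a scarce bacterial target for LAMP reagents, but that would apply under either assignment.

The remaining question is whether each enzyme cuts only its intended reporter. Cas13a is a ribonuclease and should leave poly(T) DNA intact. The reverse is less secure, because Cas12 collateral activity prefers single-stranded DNA but can extend to RNA, with conflicting results on whether this produces false signals in a shared tube. Whether AapCas12b would appreciably cut this mixed-base RNA reporter is unknown, but 80 nM enzyme, abundant amplicon and an hour of incubation would give a weak activity room to show.

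The consequences depend on the assignment. With the freezer guides, every adequate swab activates AapCas12b, so any RNA cleavage would appear in the Chlamydia channel of uninfected patients. Minute-by-minute readings might distinguish a slow leak from a strong positive, but a stricter threshold could sacrifice weak infections. With the assignment reversed, AapCas12b is activated only when Chlamydia is present. Any leak then adds to the control signal of a sample that is already positive, while an inadequate negative swab leaves both channels dark and is correctly called invalid. At the proposal stage, three weeks is a modest price for that protection.

The proposal should therefore assign AapCas12b to Chlamydia on HEX and TccCas13a to RNase P on FAM, and the two new guides should be ordered now. Validation should include each target alone in the complete duplex mixture, with both channels read for the full hour. Confidence is high that this is the safer design, although the cross-cleavage itself remains only a risk.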